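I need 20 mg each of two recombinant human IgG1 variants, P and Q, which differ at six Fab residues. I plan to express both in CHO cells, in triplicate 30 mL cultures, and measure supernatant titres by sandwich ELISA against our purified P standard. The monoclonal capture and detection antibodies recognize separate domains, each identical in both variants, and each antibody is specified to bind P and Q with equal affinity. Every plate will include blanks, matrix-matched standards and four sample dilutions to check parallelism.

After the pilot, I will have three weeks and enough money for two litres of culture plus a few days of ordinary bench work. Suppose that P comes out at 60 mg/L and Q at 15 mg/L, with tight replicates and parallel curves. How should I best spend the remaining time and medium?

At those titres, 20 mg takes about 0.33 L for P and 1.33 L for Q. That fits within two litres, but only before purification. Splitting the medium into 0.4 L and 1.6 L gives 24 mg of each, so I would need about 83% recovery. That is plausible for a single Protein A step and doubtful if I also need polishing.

Before accepting so thin a margin, I should ask what 15 mg/L actually measures. It means that Q's supernatant gives the signal of that much P. Treating it as a mass assumes that both variants respond equally in the assembled sandwich, which affinities for the separate antibodies do not establish. Capture could leave the detection site less accessible in one variant, even with an identical sequence there. A proportional loss of response would be reproducible and would dilute in parallel, so I could end up devoting most of my medium to a shortage that does not exist.

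While the seed cultures expand, I will recover antibody from equal volumes of both pilots with excess Protein A resin and compare them by densitometry on a stained gel, alongside known amounts of P. A fourfold difference should be obvious.

If the gap survives, Q gets 1.6 L. If it shrinks or disappears, I will divide the medium according to the measured yields and read later Q samples against purified, independently quantified Q.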